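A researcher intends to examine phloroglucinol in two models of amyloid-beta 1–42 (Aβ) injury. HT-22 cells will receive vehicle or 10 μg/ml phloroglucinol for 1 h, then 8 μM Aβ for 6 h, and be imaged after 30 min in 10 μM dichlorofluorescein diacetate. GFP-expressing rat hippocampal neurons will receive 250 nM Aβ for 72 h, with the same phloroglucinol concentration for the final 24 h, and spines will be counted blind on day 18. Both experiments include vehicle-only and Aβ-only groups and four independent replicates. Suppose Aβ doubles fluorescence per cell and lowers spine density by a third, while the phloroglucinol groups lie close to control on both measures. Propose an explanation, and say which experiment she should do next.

My first thought is that phloroglucinol is an electron-rich phenol, and 10 μg/ml is about 80 μM, enough to plausibly scavenge oxidants or induce cellular defences. Could it simply suppress the dye's signal? That is possible, but dye interference cannot preserve blindly counted spines, so it would not explain both results.

I also wonder whether it acts on Aβ itself, since it is in roughly tenfold and three-hundredfold molar excess in the two assays. Its late addition to the neurons makes simple prevention of aggregation less persuasive, although it could still neutralise existing oligomers. That timing also leaves open whether spines regrow or a late loss is prevented.

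My preferred explanation is that phloroglucinol reduces Aβ-induced oxidative stress and thereby preserves or restores spines. However, the two effects come from different cells at very different Aβ doses, so the causal link is untested. I would next measure both in the primary neurons at 250 nM Aβ, following the same dendrites at 48 and 72 hours with an independent, spectrally compatible redox sensor. I would compare phloroglucinol with an unrelated antioxidant and include a drug-only group. If both lower oxidation and rescue spines, the explanation gains support; if both lower oxidation but only phloroglucinol rescues, I would examine its action on Aβ.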